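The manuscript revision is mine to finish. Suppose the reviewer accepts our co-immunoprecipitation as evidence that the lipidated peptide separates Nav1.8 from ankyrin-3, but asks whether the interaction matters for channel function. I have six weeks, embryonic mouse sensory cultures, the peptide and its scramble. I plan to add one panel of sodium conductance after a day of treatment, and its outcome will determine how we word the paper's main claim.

If I build this panel from resting cells, I am likely to talk us into writing that the interaction is dispensable. In embryonic mouse sensory cultures, conductance does not measurably decline when this anchor is disrupted unless the neurons are stimulated. With cAMP, it ends up about one third below the scrambled control. The functional claim has to be tested in that state.

I'll lay out four groups, with peptide and scramble each recorded with and without stimulation. All get 24 hours of their peptide at 30 µM. The stimulated pair then gets 250 µM 8-Br-cAMP at 37°C for the half hour before recording. I'll obtain maximum conductance under whole-cell voltage clamp in 500 nM tetrodotoxin, keeping matched groups on the same day. Capacitance goes in the supplement, because a rise in the stimulated peptide group would overstate any normalized decrease.

The resting pair will tell readers what happens in unsensitized cells, and a flat result there would not contradict our pull-down. I'll write the response to the reviewer around peptide versus scramble under cAMP.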